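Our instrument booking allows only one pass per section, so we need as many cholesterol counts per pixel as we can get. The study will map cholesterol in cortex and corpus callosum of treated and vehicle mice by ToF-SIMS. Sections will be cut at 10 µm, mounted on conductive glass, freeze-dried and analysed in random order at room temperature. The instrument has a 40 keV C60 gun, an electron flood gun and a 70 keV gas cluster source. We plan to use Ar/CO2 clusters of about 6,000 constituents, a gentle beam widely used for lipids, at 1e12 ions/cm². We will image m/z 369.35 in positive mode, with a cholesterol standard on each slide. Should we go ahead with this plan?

With one pass at a fixed dose, counts depend on how much cholesterol each impact releases and what fraction becomes charged. A dose of 1e12 ions/cm² delivers a million impacts to a 10 µm square pixel, and nearly everything ejected is neutral. Ar/CO2 clusters of 6,000 carry about 12 eV per constituent, which desorbs lipids well but does little to ionize them.

The ion at m/z 369.35 is protonated cholesterol that has lost water, so a better proton supply should increase it. Water clusters provide that supply at the impact site and work best near 3 eV per molecule, which at 70 keV means roughly 23,000 molecules. C60 offers finer focus, but causes more fragmentation and adds no protons. The planned beam therefore risks sacrificing substantial signal, particularly in cortex, where cholesterol is less abundant.

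A strong signal could also reflect redistribution. In dried brain under vacuum at room temperature, cholesterol migrates to the surface, especially over white matter. This raises counts, but a shallow analysis then partly measures migration, which may vary with lipid composition and hence treatment. Random order balances waiting time without removing that effect, and a separate standard cannot correct it. Keeping the tissue cold suppresses it.

Cholesteryl esters give the same ion, but they are scarce in adult brain without demyelination or injury, so they are unlikely to matter here. Charging could reduce counts, though thin sections, conductive glass and the flood gun should control it.

The plan should change to water clusters of about 20,000 to 25,000 molecules at 70 keV, provided the source has a water feed. A higher ion yield is likely, plausibly severalfold or more, although its size for cholesterol is uncertain. Two precautions are worthwhile: keep sections cold from cutting through analysis, and confirm the gain against Ar/CO2 on spare tissue at that temperature before committing the study sections.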